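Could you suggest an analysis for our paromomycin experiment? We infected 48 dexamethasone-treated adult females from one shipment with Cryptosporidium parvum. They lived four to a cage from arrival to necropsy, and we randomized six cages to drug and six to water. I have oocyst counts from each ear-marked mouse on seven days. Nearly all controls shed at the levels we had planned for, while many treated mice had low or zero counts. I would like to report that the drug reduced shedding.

The ordinary comparison of treated and control cages will answer your question. Sparse counts can mislead when immunosuppressed mice live alone, because isolation can itself reduce both the proportion that shed and their output. Your animals stayed in fours in both arms, and your controls shed as planned. Isolation therefore cannot explain the difference, and you can proceed as follows.

1. Tabulate the proportion of mice that shed and their counts in each arm. Put your planning figures beside the control values so that readers can see there was a substantial infection to treat.

2. If you counted by microscopy, verify a subset of samples by quantitative PCR or flow cytometry. Include negatives, since a blank slide means only that shedding was below detection.

3. Average the seven counts for each mouse. Retain every zero and every animal that never shed, because removing them could discard the drug's best responses.

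4. Calculate log(mean + 1) for each mouse, and average the four values in each cage.

5. Compare the six treated cage means with the six control cage means using a two-sample t test. Alternatively, fit the mouse values with treatment as a fixed effect and cage as a random effect. You randomized twelve cages, so treating the data as 48 independent animals could overstate your precision.

6. Give the difference with its 95% confidence interval. Back-transforming it yields a ratio of geometric means on the count-plus-one scale. Plot individual mice by cage as well, since cagemates can differ widely.

7. Describe the housing, shipment and randomization in your methods, and state that group sizes never changed.

If the interval for the treated-to-control ratio lies below one, report that paromomycin reduced shedding in this model. Nothing about your housing calls for a correction or a repeat experiment.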